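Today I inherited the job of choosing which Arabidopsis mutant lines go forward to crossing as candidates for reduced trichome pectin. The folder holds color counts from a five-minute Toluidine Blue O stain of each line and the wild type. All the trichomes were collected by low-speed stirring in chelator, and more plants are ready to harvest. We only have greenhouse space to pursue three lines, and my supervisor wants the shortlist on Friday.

The natural first move is to sort the counts and pick the three palest lines. But at five minutes even normal stirred trichomes are mostly uncolored. They need around an hour, whereas vortexed ones are ready in five minutes, presumably because injury lets the dye through. My ranking could therefore reflect wall toughness, and we might spend months crossing for the wrong trait.

So I need to restain. For each line and the wild type, I'll mix 20 µL of cells in phosphate-buffered saline with 20 µL of 0.02% dye and incubate in the dark. I'll budget at least an hour. That figure is only a qualitative guide, so I'll first compare 5, 30, 60 and 120 minutes, then score everything at one time when no genotype is still gaining pinkish purple cells.

A vortexed sample will tell me the dye is sound, and each line gets a Ruthenium Red aliquot too. A line makes my shortlist only if it is weak in that and after the long stain. I'll ask for a chemical pectin measurement before anyone crosses it.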